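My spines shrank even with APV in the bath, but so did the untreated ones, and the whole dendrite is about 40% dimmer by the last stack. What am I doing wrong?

My best bet is that you're bleaching the dendrite, and possibly damaging it. If you measure spine size by brightness, a 40% loss of signal will look like shrinkage in every group, so this doesn't yet tell you whether APV worked.

Start with your existing stacks. Subtract background and divide each spine's integrated intensity by that of the nearby shaft at the same time point. If the untreated spines flatten out, the shrinkage was mostly optical. If they still shrink, especially with beading, suspect phototoxicity or a declining preparation, and exclude beaded cells.

Next time, finish by imaging a distant branch that you captured only at baseline. If it's still bright, light exposure is the culprit. Halve the power, average less, and take tight stacks every five to ten minutes, aiming for under 10% fading. If it has dimmed too, check for focus drift, lost immersion water, bubbles or falling laser output. If it's also swollen, check oxygenation, temperature and osmolarity.

Once unstimulated spines hold steady for an hour, repeat your induction with and without 50 µM D-APV, washed in for at least ten minutes. If fading persists, settle for two baseline stacks and one endpoint.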